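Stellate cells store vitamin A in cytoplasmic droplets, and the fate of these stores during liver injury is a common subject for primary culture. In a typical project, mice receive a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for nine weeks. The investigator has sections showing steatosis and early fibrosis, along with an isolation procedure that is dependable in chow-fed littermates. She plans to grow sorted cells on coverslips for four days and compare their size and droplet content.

The chief obstacle is that the organ itself may seed the culture with bacteria. They probably reach the diseased liver from the gut, so contamination can recur despite faultless asepsis. Every solution after the initial EGTA perfusate should contain penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). This reduces bacteria without guaranteeing sterility, so the medium also needs antibiotics. The doses are provisional and should be matched in controls. Daily inspection of pilot CDAHFD, chow and buffer-only wells helps locate the source of any growth.

The tissue is digested with collagenase I (375 U/mL) and dispase (2 U/mL), freed of floating fat, and washed in PBS before Nycodenz separation.

Sorting must allow for the fact that fibrosis does not uniformly deplete droplets. Around a third of the recovered cells are hypertrophied and crowded with them, emitting green as well as the usual blue fluorescence. These delicate cells are gated against chow and collected at medium side scatter through a 100 µm nozzle at 25 psi. Their stellate identity is likely but unproven, and requires co-staining for desmin, CD45 and F4/80.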